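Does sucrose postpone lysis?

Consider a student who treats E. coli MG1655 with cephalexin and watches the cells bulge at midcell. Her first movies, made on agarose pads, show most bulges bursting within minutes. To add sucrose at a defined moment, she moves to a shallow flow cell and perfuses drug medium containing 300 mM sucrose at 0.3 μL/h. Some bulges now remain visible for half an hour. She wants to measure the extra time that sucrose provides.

The student first needs another set of movies, made with the same flow cell, pump rate, cephalexin dose and medium switch, but without sucrose. This is her baseline. Pads cannot serve, because even a fraction of a microliter per hour can lengthen bulge lifetimes.

An attached bulge enlarges as its wall defect widens. Its tension, pR/2 for turgor pressure p and radius R, rises until it bursts, typically near a radius of 0.9 μm. Flow can separate the bulge from the cell, leaving a sphere that no longer grows. Timing that sphere inflates apparent survival.

Score both perfused conditions in the same way.

1. Take a frame every two seconds or faster, and continue well beyond half an hour.
2. Start the clock when the fitted radius passes 0.2 μm. If a cell has several bulges, time the first to burst.
3. Watch the connection to the cell, especially when growth stalls. A gap or independent movement marks detachment. From then on, record the fates of bulge and body separately.
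4. Stop at rupture and measure the radius one frame earlier. Keep a separate count of events shorter than one frame or one second, whichever is longer. Censor bulges that wash out of view or outlast the recording.
5. Give each condition's detached fraction, and display lifetimes with and without those bulges. Analyze detachment and attached rupture as competing outcomes, for example with cumulative incidence curves. Deletion alone introduces bias, because long-lived bulges have more chances to detach.
6. Compare conditions using bootstrap intervals and distribution-free tests, since lifetimes are roughly exponential.

These detachment rules are precautions rather than a validated correction, and the flow effect rests on limited evidence. To check her own device, the student should plot the radii of the longest-lived bulges over time. Flattening after separation implicates detachment. If attached bulges without sucrose also outlast those on pads, she should seek other platform differences and repeat with flow reduced or stopped.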